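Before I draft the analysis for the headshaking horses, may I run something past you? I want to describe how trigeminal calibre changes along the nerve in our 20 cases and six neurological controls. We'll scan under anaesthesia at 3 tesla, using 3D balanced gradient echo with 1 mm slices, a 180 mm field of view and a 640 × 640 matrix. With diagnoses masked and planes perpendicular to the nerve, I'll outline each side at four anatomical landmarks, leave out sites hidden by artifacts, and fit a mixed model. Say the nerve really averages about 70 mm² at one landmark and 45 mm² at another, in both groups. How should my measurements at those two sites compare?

It helps to put those areas on the scale of your images. Your pixels are about 0.28 mm across, so 70 and 45 mm² cover roughly 885 and 570 pixels. Treated as circles, the sections are 9.4 and 7.6 mm wide, large even against your 1 mm slices.

Hand outlining will add some variation. Misplacing the entire boundary by half a pixel changes the area by roughly 3 to 4 mm². To erase a 25 mm² difference, you would have to trace about 0.9 mm, or three pixels, too far out or in around the whole nerve, consistently and at only one landmark. That is unlikely for a structure this large. Random tracing errors will average down, while a generally generous outline would enlarge both sites.

Obliquity could also inflate an area, but a 15° error adds only about 3.5%. Making 45 look like 70 would take about 50°, which your perpendicular planes rule out in practice. Banding artifacts may cost you more observations at one landmark, but exclusions would have to depend strongly on nerve size to remove the contrast.

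You should therefore measure close to 70 and 45 mm², give or take a few, with the smaller site about 25 mm², or 36%, below the larger in both groups. With horse as a random effect and sides nested within horse, expect a clear landmark effect and no real group-by-landmark interaction, although the six controls will have wider intervals.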